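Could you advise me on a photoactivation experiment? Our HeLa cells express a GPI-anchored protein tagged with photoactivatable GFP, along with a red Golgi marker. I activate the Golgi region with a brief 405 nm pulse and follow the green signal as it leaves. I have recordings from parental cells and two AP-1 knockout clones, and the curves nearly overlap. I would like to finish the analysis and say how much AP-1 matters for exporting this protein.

Most people would fit the curves, find similar time constants and decide that AP-1 hardly matters. But photoactivation reports only that marked molecules left a region. Without AP-1, cargo can leave in microtubule-dependent, apparently unsorted tubules, quickly enough to conceal the defect entirely. You need to close that route and measure again.

1. Prepare the parental line and both clones with vehicle or 10 µM nocodazole. Treat for four hours beforehand and keep the drug present during imaging. This comparison matters most.
2. Confirm that the Golgi has scattered into stacks and that parental cells still export the protein.
3. Use the red marker to activate and measure all the stacks. Your old single region will miss most of them. Keep activation tight, since marked ER cargo arriving later can mimic slow exit, and check for any rise after the pulse.
4. Record for two hours, correct for bleaching and fit F(t) = A·exp(−t/τ) + C from the peak, where τ is the exit time constant and C is the plateau. Report the fraction retained if nothing declines.
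5. Calculate τ(knockout)/τ(parental) separately for vehicle and nocodazole, over independent experiments. A larger ratio in nocodazole suggests a bypass. Your window should accommodate roughly a doubling of τ.
6. In vehicle-treated cells, take fast movies and count tubules. Add a differently coloured cargo that normally travels separately, such as the cation-dependent mannose 6-phosphate receptor. Shared tubules suggest failed sorting even at normal exit speed.
7. Locate retained cargo at high resolution with Rab11, because attached recycling endosomes can lie inside your mask.

The evidence comes mainly from synchronized release in HeLa cells, and cargo mixing has been examined in few cells, so score it yourself in both clones. A delay in nocodazole establishes a role in microtubule-independent export. It does not measure AP-1's share of normal traffic.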